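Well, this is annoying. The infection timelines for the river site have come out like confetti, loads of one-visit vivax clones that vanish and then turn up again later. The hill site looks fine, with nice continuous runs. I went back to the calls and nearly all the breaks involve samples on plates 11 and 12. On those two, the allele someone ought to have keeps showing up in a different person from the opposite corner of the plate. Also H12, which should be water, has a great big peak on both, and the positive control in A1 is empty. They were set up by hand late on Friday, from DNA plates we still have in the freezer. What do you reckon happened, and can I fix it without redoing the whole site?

Both plates were almost certainly rotated 180 degrees, which swaps A1 with H12 and gives everyone the opposite well's genotype. Only those two need fixing.

- Remap a copy of the calls, reversing rows and columns so that B3 becomes G10. H12 should show your positive control's allele, and the timelines should join up.
- Confirm by retyping six to eight distinctive samples per plate from the frozen DNA, with fresh controls. If they match the remapped calls, keep the correction and log it.
- If they match the original calls, the DNA plates themselves are probably reversed, so check a few fresh extractions. If results are mixed, redo both plates.

Then rerun any river estimates, since the false breaks inflate acquisition and shorten durations.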